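How can blocking a calcium channel let more calcium into a neuron? N-type channels activate potassium channels that help end each voltage spike. Block them, and the spike lengthens, admitting calcium by other routes. The measured change combines two effects, as it can whenever a drug disturbs more than the process under study.

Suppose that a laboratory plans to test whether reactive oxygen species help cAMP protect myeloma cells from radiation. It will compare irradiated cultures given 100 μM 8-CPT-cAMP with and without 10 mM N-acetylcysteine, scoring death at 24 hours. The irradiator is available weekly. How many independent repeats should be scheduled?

This comparison also equates a drug's effect with its target's contribution, and repetition only makes a mixed effect more precise. The antioxidant corresponds to the channel blocker, and unintended killing to the lengthened spike, though here the error would exaggerate the target's role.

There are grounds for suspicion. In B-cell precursor leukemia, these two individually tolerated compounds together cause heavy apoptosis, apparently unrelated to scavenging, which imitates lost protection. Myeloma needs its own check.

Schedule an unirradiated pilot first, comparing vehicle, agonist, antioxidant and both at 24 hours. Prefer 100 μM ascorbate, given an hour ahead, to N-acetylcysteine. Once the combination proves nontoxic and scavenging is confirmed, set the number of repeats from the variability of irradiated runs with that pair.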